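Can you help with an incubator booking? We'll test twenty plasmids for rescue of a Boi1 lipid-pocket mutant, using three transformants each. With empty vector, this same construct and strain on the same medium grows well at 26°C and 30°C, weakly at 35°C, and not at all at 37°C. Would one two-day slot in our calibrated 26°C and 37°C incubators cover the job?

Your schedule relies on the hottest condition being a strict test. That can go wrong when stress triggers changes that cover for the mutation. Certain Boi1 pocket alleles, for instance, fail at 35°C but recover at 37°C, perhaps helped by a heat-driven increase in PI(4,5)P2. Someone who chose the temperature without knowing the allele's behaviour could end up testing where it works.

You do know its behaviour, across the range and under the conditions you'll use. Growth is worst at 37°C, and once that profile is established, a single restrictive temperature is enough.

Book the one slot. Spot all sixty transformants at 26°C and 37°C, with empty-vector and wild-type controls on each plate, and score them together after two days.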